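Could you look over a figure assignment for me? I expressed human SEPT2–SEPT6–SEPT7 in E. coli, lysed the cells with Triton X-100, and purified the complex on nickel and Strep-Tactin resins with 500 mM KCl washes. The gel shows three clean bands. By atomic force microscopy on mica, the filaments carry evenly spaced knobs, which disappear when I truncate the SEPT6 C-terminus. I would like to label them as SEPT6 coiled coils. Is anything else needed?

Test both preparations for lipid before you label those knobs. Septins can apparently keep bacterial lipid through detergent lysis, salt washes and two affinity columns, and a protein gel would miss it. Lipid held by SEPT6 would repeat wherever SEPT6 does and disappear with its tail, so your truncation fits either explanation.

1. Extract full-length complex, truncated complex and a buffer blank with chloroform and methanol. Include a lipid-spiked sample for recovery and standards for the detection limit.
2. Look for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin by mass spectrometry. Check for Triton too, since detergent could also cluster.
3. If you find lipid, wash resin-bound protein with CHAPS, remove the detergent, and confirm that the lipid is gone and the complex is intact.
4. Image again. Knobs that vanish and then return with added lipid are very probably lipid.

The evidence for carryover in septins is indirect, so let your chemistry decide. Favor the coiled-coil label if sensitive assays are negative and the knobs hold a fixed volume near 1.2 nm³ per kDa of domain, allowing for tip broadening.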